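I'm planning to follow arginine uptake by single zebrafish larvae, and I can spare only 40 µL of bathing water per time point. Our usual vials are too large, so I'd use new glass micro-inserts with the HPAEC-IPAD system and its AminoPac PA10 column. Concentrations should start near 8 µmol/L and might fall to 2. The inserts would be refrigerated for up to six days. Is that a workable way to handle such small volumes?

Use low-volume polypropylene vials or inserts instead, for standards and blanks as well as samples. Unwashed glass gives a peak where arginine elutes, and that applies to micro-inserts too. It grows during storage, so a blank filled on the day won't correct it, and your depleted samples would read high.

In 1.5 mL vials, the false arginine rises from about 0.6 µmol/L to about 2.4 over a refrigerated week. Don't subtract those figures, since your inserts have a different shape and fill. The effect is also confirmed for just one manufacturer's glass on this column.

To test yours, put 40 µL of pure water in glass and in polypropylene. Inject each fresh and after six days, alongside a 2 µmol/L standard. Glass with no peak at arginine's position is fine.

If you need inserts that do give a peak, soak them in detergent for 12 hours, rinse thoroughly with pure water and dry at 80 °C. That cleans up fresh blanks, but whether the peak returns is an open question, so repeat both. Unless your glass passes, sample into polypropylene.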